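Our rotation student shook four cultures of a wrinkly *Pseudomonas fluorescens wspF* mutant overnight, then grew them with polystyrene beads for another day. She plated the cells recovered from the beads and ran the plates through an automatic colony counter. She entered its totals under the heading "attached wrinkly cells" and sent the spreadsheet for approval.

The heading assumes the cultures stayed pure. Smooth variants spared the cost of excess matrix can spread this quickly and turn up on beads, perhaps making up a third of colonies. Evidence for that proportion is limited, so she should rescore her plates by appearance. Wrinkly colony-forming units per bead equal wrinkly colonies × dilution factor × recovery volume / plated volume. She should also report the total and smooth / (smooth + wrinkly). Next time, she should plate each dispersed inoculum too, to learn how mixed it was before meeting the beads.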